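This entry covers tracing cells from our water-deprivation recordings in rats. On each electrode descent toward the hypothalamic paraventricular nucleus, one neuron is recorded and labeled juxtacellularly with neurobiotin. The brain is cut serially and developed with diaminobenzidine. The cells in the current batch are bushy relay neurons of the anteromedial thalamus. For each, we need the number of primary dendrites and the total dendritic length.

1. Check the cell type, because it determines how processes are assigned. Vasopressin magnocellular neurons can give off several axon-like processes, so stopping at the first axon can inflate their dendritic totals. This batch contains thalamic relay neurons, which have one axon, and ordinary tracing is appropriate.

2. Align the sections using blood vessels and cut ends, so that each branch joins the correct parent.

3. Find the axon at 100×. Look for a thin process of fairly even diameter that leaves the soma or a dendritic base and exits the dendritic field. Mark it and any collaterals separately to keep them out of the measurements.

4. Trace all remaining processes as dendrites. There is no need to search distant targets, because the axon's destination does not affect either requested number.

5. Focus through each attachment to the soma, since overlapping trunks in a bushy tree can look like one.

6. Count the trunks and sum the branch lengths. Note cut endings and any shrinkage correction, because both affect comparisons between cells.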